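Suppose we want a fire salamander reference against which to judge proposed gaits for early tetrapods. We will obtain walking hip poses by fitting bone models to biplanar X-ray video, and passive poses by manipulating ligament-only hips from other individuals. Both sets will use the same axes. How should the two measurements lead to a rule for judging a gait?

Let E equal peak walking extension minus the pooled cadaver limit. A strict upper bound requires E ≤ 0, yet ordinary walking gives about +20° in at least one fire salamander. That excess alone therefore cannot disqualify a gait.

Each angle depends on alignment, so E equals any true difference plus any measurement offset, in unknown proportions. Have a colleague independently realign both poses, including pelvic registration. Disregard E if it falls within repeat error, and otherwise try comparing whole strides from living animals. Meanwhile, keep such gaits as unconfirmed and leave the limit unchanged.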